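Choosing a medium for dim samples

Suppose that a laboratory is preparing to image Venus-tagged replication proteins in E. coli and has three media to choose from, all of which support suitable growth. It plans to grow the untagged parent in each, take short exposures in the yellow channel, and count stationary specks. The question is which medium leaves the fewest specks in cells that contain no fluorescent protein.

Untagged cells are an inadequate baseline when spots in a fusion strain are to be read as binding. In growing E. coli, Venus expressed alone from the recG or rep promoter gives fork-like foci in about three cells in ten, a background that the untagged parent does not reveal. Results differ between laboratories, so anyone making a binding claim should check it locally with a same-promoter, fluorophore-only strain.

The present question, however, concerns cells that contain no fluorescent protein. What is being measured is autofluorescence, and the untagged parent measures it directly. Whatever makes free Venus look immobile cannot operate where there is no Venus. Adding a Venus-only strain would just mix a second source of spots into the comparison.

Proceed in the ordinary way. Grow the parent to the same growth phase in each medium, and image it with the exposure and illumination intended for later work. Code the files, apply one scoring rule, and repeat with independent cultures. Choose the medium that consistently gives the lowest fraction of cells with specks.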